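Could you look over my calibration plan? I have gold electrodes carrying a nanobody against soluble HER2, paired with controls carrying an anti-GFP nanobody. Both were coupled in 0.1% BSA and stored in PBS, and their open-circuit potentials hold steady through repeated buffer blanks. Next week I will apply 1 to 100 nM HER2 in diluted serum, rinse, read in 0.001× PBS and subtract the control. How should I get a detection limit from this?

A quick subtraction could report movement of your control as HER2 binding. Despite BSA blocking, a nanobody control can rise in potential after touching proteins that rinse away, which buffer blanks cannot reveal. Subtracting that rise inflates a downward response or hides an upward one, and the true signal may be only around ten millivolts.

Store all electrodes, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS to suppress this shift. Rinse with PBS, incubate in blank sample buffer for 15 minutes at room temperature, then rinse and take baselines in 0.001× PBS. Give each sample 15 minutes at physiological ionic strength, then rinse and read identically.

Evidence for this recipe is narrow, so challenge spare conditioned and unconditioned controls with your full HER2 range and HER2-free matrix. Conditioned controls should remain within blank variability. Plot electrodes separately, confirming that the sensor still responds to HER2 and ignores unrelated proteins. Your limit is the lowest concentration reliably falling three standard deviations beyond the protein-exposed control mean, in the binding direction.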